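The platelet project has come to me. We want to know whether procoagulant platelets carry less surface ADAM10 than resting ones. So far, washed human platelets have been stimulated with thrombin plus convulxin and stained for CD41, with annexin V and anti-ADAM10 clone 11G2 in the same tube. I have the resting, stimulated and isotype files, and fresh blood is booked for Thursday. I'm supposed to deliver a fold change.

These populations differ in phosphatidylserine exposure, so I can't get abundance from 11G2 alone. That clone can nearly stop staining apoptotic T cells despite increased ADAM10-dependent shedding, probably because the lipid draws its epitope against the membrane. The mechanism is inferred, and I don't know whether it extends to platelets. Isotype subtraction won't tell me.

Thursday's priority is therefore an independent measurement. I'll sort intact annexin V-positive stimulated platelets and annexin V-negative resting ones, then label equal numbers with membrane-impermeant biotin on ice. After quenching, lysis and streptavidin capture, I'll blot for mature ADAM10 under denaturing conditions. I need a no-biotin control and a cytosolic-protein control, since leaky platelets would let internal protein be labeled.

For the blot and for flow, I'll calculate R = (procoagulant signal − its background) / (resting signal − its background). A much smaller R with 11G2 would point to masking, while matching decreases would support surface loss. Meanwhile, I'll label the existing data “11G2 epitope accessibility” and tell the group that abundance remains undetermined.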